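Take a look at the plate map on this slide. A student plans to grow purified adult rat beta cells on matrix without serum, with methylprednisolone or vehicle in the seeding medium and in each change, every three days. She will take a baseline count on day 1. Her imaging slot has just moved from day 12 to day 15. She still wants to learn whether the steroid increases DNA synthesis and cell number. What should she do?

Most of you would just keep feeding the cells and slide the EdU pulse three days later. That is the right answer here.

When would a postponed slot cause trouble? It would if the first dose moved along with it. Left without steroid until about day 6, these cells can lose their proliferative response, although nearly all remain alive. You could then see nothing with a perfectly active compound. But look at her seeding medium. The steroid is already in it, so the cells never spend that time waiting. Nor should she expect the effect to have run out, because sustained exposure goes on drawing cells into the cycle for roughly two weeks.

So she adds one more medium change on day 12, with compound or vehicle as before, and includes 10 µM EdU until day 15. She compares labeled fractions, counts live cells across whole parallel wells, and divides those counts by the vehicle and baseline values. Then she interprets the differences just as she would have on the original date.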